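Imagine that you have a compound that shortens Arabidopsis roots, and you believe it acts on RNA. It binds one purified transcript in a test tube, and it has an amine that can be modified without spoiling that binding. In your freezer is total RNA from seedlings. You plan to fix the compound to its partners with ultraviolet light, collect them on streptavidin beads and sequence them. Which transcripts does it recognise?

The decision that matters most is when the handle goes on. Building desthiobiotin into the probe saves a step, but the tag or its linker appears to bind RNA loosely. Light makes those encounters permanent, and your target can vanish among the bystanders, even though it passes a competition test. So we add the handle afterwards, although that costs roughly half our material.

Give your diazirine probe a compact alkyne, perhaps by treating an amine with 4-pentynoic acid NHS ester. Make a partner with the diazirine and alkyne but no ligand.

Incubate each with 5–10 µg of refolded RNA for 30 minutes, setting aside some input. Irradiate at 365 nm for 15 minutes and precipitate with ethanol. Now click for an hour at 37 °C, using 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate. Precipitate, denature, and bind to streptavidin beads for an hour. Wash twice each with 1% SDS, 50 mM NaCl buffer and 500 mM NaCl buffer. Elute for five minutes at 95 °C in 95% formamide with 10 mM EDTA, and column-purify.

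Before sequencing, try doses from 10 to 100 µM, and run RT-qPCR on your known binder and two unrelated transcripts. If you saved a fraction f, percent input is 100 × f × 2^(Ct_input − Ct_pulldown). Take the dose with the best ratio of target to unrelated recovery. The partner probe should bring down almost nothing, and free compound should lower only the target.

Then sequence triplicates against the partner probe, depleting rRNA if you want good messenger coverage. Effects may be under twofold, so begin with log₂ fold change above 0.5 and adjusted p below 0.05, and confirm hits by competition.

Remember that this advice rests on one ligand–riboswitch pair in bacterial RNA. Your qPCR checks will tell you whether it works in seedling extracts.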